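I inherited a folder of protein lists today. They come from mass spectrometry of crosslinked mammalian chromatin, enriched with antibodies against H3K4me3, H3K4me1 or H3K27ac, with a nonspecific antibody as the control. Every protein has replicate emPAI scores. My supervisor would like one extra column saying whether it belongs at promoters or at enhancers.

One column will not be enough. These scores describe the marks on everything a protein covers, and Polycomb covers broad stretches around repressed promoters with little of either H3K4 mark. Choosing the larger number would turn near ties into confident labels, probably sending PRC2 to enhancers in every replicate.

So I first need a complete list of PRC1 and PRC2 subunits. Each gets an "unreliable" flag whichever way it leans, and any enhancer label gets a note about possible repressed promoters.

Then I can average replicates, filter at fivefold over control, and add provisional calls with H3K4me3/H3K4me1 ratios. Other close scores stay ambiguous. Where emPAI reaches about 0.1, I will divide H3K27ac by the higher H3K4 score, treating a low value as only a hint of repression.

How close is close? The evidence comes from a single cell line, so I must calibrate locally. I will correlate binned ChIP-seq with each mark, inspect full domains plus several flanking kilobases, and choose a cutoff from the miscalled margins. I also owe my supervisor per-class accuracy with and without Polycomb.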